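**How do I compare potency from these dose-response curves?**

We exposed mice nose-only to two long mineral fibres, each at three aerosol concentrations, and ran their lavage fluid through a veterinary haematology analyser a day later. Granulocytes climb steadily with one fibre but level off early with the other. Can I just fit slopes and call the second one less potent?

**Best answer:** Hold off until you have looked at the lungs. A flat curve could mean little inflammation, but it could also mean that increasingly congested tissue is surrendering fewer of its cells. Neither the analyser nor a better fit can tell those apart.

Repeat the exposures with animals set aside for histology at each concentration, alongside air, short-fibre and long-fibre controls. Keep the one-day interval and leave these lungs unlavaged. Inflate with 10% formalin, embed all lobes flat, and prepare 4 μm haematoxylin and eosin sections. Ask a blinded reader to rate infiltrates, early granulomas and interstitial thickening against agreed criteria.

Now plot lesion scores beside the counts. If the second fibre is lower on both, your order stands. If its lesions become severe while counts stall, the counts probably understate it, so publish both plots and leave relative potency unresolved.

Check your recovered volumes too, though good recovery does not prove that cells came out. Cell retention remains a proposed explanation for a sparsely documented effect, so there is no multiplier that will repair the curve.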